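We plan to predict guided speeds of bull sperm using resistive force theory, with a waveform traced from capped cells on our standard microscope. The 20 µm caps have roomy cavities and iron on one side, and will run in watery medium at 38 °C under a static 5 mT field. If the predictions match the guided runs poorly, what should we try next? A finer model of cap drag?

Your calculation carries a stroke over from one mechanical setting to another. Active filaments can bend differently when their ends are constrained, so that input may be what fails. Your tracing comes from a head free to yaw, which the field then restrains. Expect predictions about 40% too low. Tuning drag to fit would bury the error in a false coefficient.

The field makes these cells about 1.6 times faster at unchanged frequency. Suppressing yaw with a prescribed beat yields only about 5%, and the remainder probably reflects a different waveform. Leave the drag alone and film the same design with the field off and on, at about 500 frames per second for three seconds. Extract frequency and distance per beat, and base your predictions on the measured field-on values.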